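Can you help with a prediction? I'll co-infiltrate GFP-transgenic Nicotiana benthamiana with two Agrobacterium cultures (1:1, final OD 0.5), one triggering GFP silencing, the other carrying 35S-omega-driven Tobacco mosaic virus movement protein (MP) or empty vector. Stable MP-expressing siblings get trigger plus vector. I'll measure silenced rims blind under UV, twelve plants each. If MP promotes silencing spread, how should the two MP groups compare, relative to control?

Silencing starts in the infiltrated patch, and small RNAs pass through plasmodesmata to produce a red rim, normally roughly 10–15 cells wide. MP increases passage through these channels. Stable plants make it throughout the leaf, whereas co-infiltration supplies it within the patch.

Could that local supply fall short? At this density, most cells receive both constructs, including those at the edge exporting the signal. MP accumulates within about two days, before the rim develops, and itself moves into neighbouring cells, so it is present where and when needed.

Both MP groups should therefore show wider rims than the empty-vector control, although the increases need not be equal.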